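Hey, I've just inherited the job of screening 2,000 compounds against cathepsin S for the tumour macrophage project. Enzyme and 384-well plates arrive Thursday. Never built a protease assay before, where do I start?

Start with a kinetic fluorescence assay using Z-VVR-AMC, read at about 355 nm excitation and 460 nm emission. Before Thursday, order substrate, free AMC and the control inhibitor E-64, and check that your plates are black and the enzyme doesn't need activating.

Try 50 mM sodium acetate at pH 5.5, 100 mM NaCl, 1 mM EDTA, 2 mM fresh DTT and 0.01% Triton X-100 to discourage aggregation. Titrate enzyme from 0.1 to 10 nM, choosing the lowest concentration giving a strong, linear signal for 30 minutes with under 10% conversion. Then measure Km and use substrate near that concentration.

Screen at 10 µM in 25 µL, with DMSO matched throughout at 1% or less. Preincubate compounds with enzyme for 15 to 30 minutes, add substrate, spin briefly and measure slopes. Seven plates cover the library, with 32 DMSO and 32 E-64 wells (10 µM) each. First run a control plate and aim for a Z′ above 0.5.

Retest compounds giving over 50% inhibition as dose responses, check them against free AMC for optical interference, and counterscreen cathepsins B, L and K. If many compounds fluoresce, switch to a rhodamine 110 substrate. Aliquot the enzyme on arrival and store it at −80 °C so every run starts with a fresh tube.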